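Weakening something seldom abolishes it, and favourable conditions can make the remainder count. Biochemists sometimes cover a protein's pairing surface with a tethered copy of its contact motif. As a control, they mutate that tail to spoil binding. Yet it can still inhibit fully, probably because the tether keeps it so concentrated beside its site.

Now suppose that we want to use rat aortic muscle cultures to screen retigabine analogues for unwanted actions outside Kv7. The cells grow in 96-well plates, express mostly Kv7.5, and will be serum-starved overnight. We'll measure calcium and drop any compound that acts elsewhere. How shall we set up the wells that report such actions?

Those wells need a disabled target, and you'll be tempted to use 10 µM XE991. Think of the inhibited channel population as the mutant tail. The opener, by a different mechanism from the tether, makes up for the handicap. You could discard your best selective compounds because they still work.

That dose blocks only around 40% of Kv7.5 current. Retigabine can push Kv7.5-containing channels back beyond their original current, though it hardly revives Kv7.4. Laboratories disagree here, so patch your own cells before screening. Record in vehicle, blocker, and blocker plus opener at your highest screening dose. Increase the block until it is nearly complete, and only under those conditions flag a compound that still lowers calcium.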